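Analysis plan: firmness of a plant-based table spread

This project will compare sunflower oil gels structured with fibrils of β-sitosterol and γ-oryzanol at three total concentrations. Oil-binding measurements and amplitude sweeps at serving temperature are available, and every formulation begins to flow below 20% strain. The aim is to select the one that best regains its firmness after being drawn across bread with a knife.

The primary outcome will be recovery from 700% oscillatory strain, with recovery from 100% as secondary. Knife spreading far exceeds the flow point, and fibrillar networks that rebound from moderate yielding can remain largely broken after severe shear. G″ exceeding G′ will therefore not count as proof of breakdown.

Each amplitude will be applied to fresh portions for 10 minutes, followed by 50 minutes at a shared linear strain. Final G′ will be expressed as a percentage of baseline. Because 700% is provisional for these materials, intermediate amplitudes will be examined, and low values verified at a second gap.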